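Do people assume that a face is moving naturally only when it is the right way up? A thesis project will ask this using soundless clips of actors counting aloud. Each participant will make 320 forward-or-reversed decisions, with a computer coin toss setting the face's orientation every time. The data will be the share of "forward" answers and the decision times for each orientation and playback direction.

Each answer combines what a viewer sees with a willingness to say "forward". Better discrimination pushes the "forward" rates for forward clips, H, and reversed clips, F, apart, while greater willingness raises both. Applying the inverse cumulative normal z separates them: d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. A c below zero favours "forward".

Every answer also comes within a sequence, so the measured orientation gap equals whatever belongs to the face plus whatever depends on that sequence. One arrangement cannot separate two terms. This matters because the upright "forward" lean and slight speed advantage seen with random mixing are not evident in blocks, although the d′ advantage remains.

A second arrangement is therefore needed, with one block per orientation and each order given to half the participants. Practice or sampling, rather than mixing, might explain the contrast, so keep the same 320 trials, clips, participant pool and exclusions. Subtract the blocked gap from the mixed gap for c and log decision time, and test that interaction. If a gap persists, mixing alone cannot explain it. If it reliably shrinks, the thesis should call it design-dependent.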